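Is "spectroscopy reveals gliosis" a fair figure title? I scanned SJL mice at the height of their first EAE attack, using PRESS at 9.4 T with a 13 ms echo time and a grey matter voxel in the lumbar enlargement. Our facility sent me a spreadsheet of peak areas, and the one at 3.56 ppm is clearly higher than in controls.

No, that title borrows a brain assignment. In mouse lumbar grey matter, glycine appears to contribute more to this peak than myo-inositol does, and areas cannot separate them. Write "increased 3.56 ppm signal, probably glycine, with a possible myo-inositol contribution."

Then ask the facility to fit the raw spectra up to 4.2 ppm, with both compounds simulated for your sequence. Accept Cramér-Rao bounds up to about 15%, and be prepared for myo-inositol to prove unmeasurable, which leaves its change open. Save "gliosis" for a figure showing astrocyte and microglial staining.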